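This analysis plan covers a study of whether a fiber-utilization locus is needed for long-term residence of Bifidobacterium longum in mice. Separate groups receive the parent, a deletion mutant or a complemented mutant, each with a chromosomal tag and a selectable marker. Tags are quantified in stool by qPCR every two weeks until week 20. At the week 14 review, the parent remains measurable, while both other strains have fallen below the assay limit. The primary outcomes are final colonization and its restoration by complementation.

Both outcomes will be determined from intestinal contents. Stool qPCR, like stool culture, measures what is shed, so scoring negatives as cleared could exaggerate the defect and conceal rescue.

All mice will remain until week 20. Immediately after a final stool collection, proximal small intestinal, ileal, cecal and colonic contents will be collected without carryover and weighed separately. Each homogenate will undergo qPCR and selective anaerobic plating, because DNA alone does not establish viability.

Viable load will be colonies × dilution factor × suspension volume ÷ (plated volume × sample mass), with one colony defining each detection limit. Positive fractions will be reported, and loads compared within segments by Kruskal–Wallis and Dunn's tests.

Rescue will be assessed separately for shedding duration, load and distribution, since a complement absent from stool may match the parent internally. Nonsignificance will not be read as equivalence.

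Stool-negative mice with identity-confirmed segment colonies will be classified as carriers without detectable shedding. Evidence from other bacteria is limited, so their frequency will be measured from these paired samples.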